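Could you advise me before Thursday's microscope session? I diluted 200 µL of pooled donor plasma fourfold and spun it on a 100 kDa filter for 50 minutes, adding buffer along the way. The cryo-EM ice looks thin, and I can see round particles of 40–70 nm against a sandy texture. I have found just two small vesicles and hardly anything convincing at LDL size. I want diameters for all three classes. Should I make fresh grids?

Your only cleanup was the 100 kDa filter, which keeps immunoglobulins, fibrinogen and part of the albumin even after that much washing. The sandy texture is consistent with those proteins superimposed through the ice. They obscure LDL while leaving VLDL discernible, so fresh grids will probably look the same.

Keep these grids, provided the ice is vitreous and the round particles are filled and lack bilayers. Measure those as VLDL. Occasional vesicles around 50 nm are normal. Mark anything at 18–25 nm as putative LDL, and do not interpret its scarcity biologically.

On Thursday, start with aligned movies at 0.55 nm pixels, −5 µm defocus and about 32 electrons/Å². Let pilot counts determine how many you collect.

For better vesicle and VLDL images, run another aliquot through a 35 nm size exclusion column. That removes the background but depletes LDL as well, so obtain LDL diameters from a pilot density ultracentrifugation or NMR.

The fraction of LDL hidden is unknown. You can test for masking by adding equal amounts of purified LDL to buffer and to your preparation.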